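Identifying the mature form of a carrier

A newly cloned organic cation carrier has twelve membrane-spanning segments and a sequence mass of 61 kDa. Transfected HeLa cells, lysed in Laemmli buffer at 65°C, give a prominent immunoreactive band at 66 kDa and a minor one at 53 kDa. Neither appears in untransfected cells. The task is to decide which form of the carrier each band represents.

Assign neither band until two preparations have been compared. Such carriers can run below their sequence mass even when glycosylated, while heated SDS lysis can leave most molecules in an aggregate about 25% higher that mimics a glycoform.

Treat isolated membranes with 1% dodecyl maltoside and protease inhibitors overnight at 4°C. Centrifuge, mix the soluble fraction with reducing SDS sample buffer, and keep it at room temperature for another night. Blot it alongside the heated lysate. Redistribution toward 53 kDa points to that band as the monomer, whereas an unaffected 66 kDa band may reflect true modification.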